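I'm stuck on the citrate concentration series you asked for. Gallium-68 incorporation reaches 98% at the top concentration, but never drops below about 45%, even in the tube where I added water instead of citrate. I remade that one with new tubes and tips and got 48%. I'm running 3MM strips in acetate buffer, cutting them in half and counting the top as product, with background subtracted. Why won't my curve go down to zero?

Most likely your strips are counting uncomplexed gallium as product. On paper in acetate, free gallium can split into a low peak and a fast one, probably an acetate complex, that runs with gallium citrate. No cut can separate those two.

This doesn't happen in every lab, so scan a water blank, or count it in 1 cm pieces, alongside your top concentration. A front peak or smear implicates the method, while a single low peak crossing the midpoint means you should move the cut.

If it splits or smears, switch to iTLC-SG with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, where free gallium should stay low and citrate migrate. Check that eluate and a pH-matched blank read within a few percent of zero, then repeat the series. If they stay high, replace shared reagents and the tank in case of stray citrate, then try 9:1 methanol and glacial acetic acid. Don't subtract the 45%, since that contribution shrinks as incorporation rises.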